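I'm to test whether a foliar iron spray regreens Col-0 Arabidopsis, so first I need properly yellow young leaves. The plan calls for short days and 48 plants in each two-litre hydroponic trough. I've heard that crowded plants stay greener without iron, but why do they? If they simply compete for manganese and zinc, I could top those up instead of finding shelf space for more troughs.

Only part of this is understood. Manganese and zinc do cause some of the yellowing, and diluting the pair relieves it. Crowded plants also carry less of both in their leaves. That doesn't show why crowding keeps them green, which could instead involve shade, slower growth or shared root secretions.

So topping up would rest on a guess, whereas thinning works. I need 100–400 ml per plant, with both metals at their normal full strength. I'll spread the 48 plants over four troughs and treat sprayed and unsprayed troughs alike in density and renewal.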